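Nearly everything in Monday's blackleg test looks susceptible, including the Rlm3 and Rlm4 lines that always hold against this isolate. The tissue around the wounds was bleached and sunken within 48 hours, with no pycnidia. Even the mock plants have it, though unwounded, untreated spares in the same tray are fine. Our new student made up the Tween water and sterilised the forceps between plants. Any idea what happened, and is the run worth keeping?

This looks like chemical injury, and I would repeat the run. Forty-eight hours is too fast for blackleg, and damaged mocks beside healthy spares point to something introduced at wounding. It says nothing against Rlm3 or Rlm4.

1. Sterilant carried over on the forceps is likeliest, especially if it was bleach, though wet ethanol also kills tissue. Rinse bleach off in two changes of sterile water, or use 70% ethanol and let it dry completely. If the forceps were flamed, they may have been too hot. Alternating two pairs allows time to dry or cool.
2. The Tween water may have been too strong or made in a bottle containing disinfectant. Check the calculation and remake it in clean glassware at your protocol's rate, typically about 0.01 to 0.05% Tween 20, or 10 to 50 microlitres per 100 mL. A 10% stock is easier to pipette accurately.

Ask the student to show you both steps, then use the spares to separate them. Wound some with clean, dry forceps and apply either plain sterile water or Monday's Tween water. Wound others using Monday's sterilising routine and apply plain water. You should know within two days. If all three groups are damaged, check whether the forceps are crushing too much tissue.

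Resow now and prepare fresh inoculum, since whatever burned the cotyledons may also have killed the spores.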